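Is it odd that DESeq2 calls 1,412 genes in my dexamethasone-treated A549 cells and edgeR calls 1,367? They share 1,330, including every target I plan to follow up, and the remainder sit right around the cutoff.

No, that's excellent agreement. The 1,330 shared genes make up 94% of your DESeq2 list and 97% of your edgeR list. Both packages fit negative binomial models, but they differ slightly in normalisation, dispersion estimation, filtering and testing, so a gene can easily get an adjusted p-value of 0.04 in one and 0.06 in the other. Disagreement confined to the cutoff is just what you'd expect.

You can move on to the follow-up with very little extra work.

1. Keep whichever package you originally planned to use as the primary analysis, and report its full list, version and thresholds. There's no need to restrict yourself to the intersection, which has no FDR guarantee of its own.
2. Mention in one sentence that the other package recovered 1,330 of those genes, including all your targets. This shows that the result is robust to the choice of software, though it isn't independent validation because both used the same counts.
3. Prioritise your targets by effect size and expression level, using shrunken fold changes from lfcShrink if you go with DESeq2, so noisy genes with low counts don't rise to the top.

If pathway analysis is next, running GSEA on all tested genes, ranked by a signed test statistic, makes it irrelevant which side of the cutoff those borderline genes fell on.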